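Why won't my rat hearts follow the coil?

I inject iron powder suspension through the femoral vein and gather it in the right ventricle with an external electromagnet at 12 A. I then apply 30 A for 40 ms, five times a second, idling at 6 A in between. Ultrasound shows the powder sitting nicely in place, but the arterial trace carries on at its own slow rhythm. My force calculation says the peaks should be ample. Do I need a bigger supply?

Set the idle current to zero before buying anything. Even a modest holding current nearly abolishes pacing, although it keeps the powder in place. The heart seems to respond to particles that loosen and then hit the wall. Yours probably stay pinned and just press harder at each peak. Neither a static force calculation nor a peak-to-baseline ratio reveals that difference.

I would run it this way.

1. Keep collection separate from pacing. Inject 15 mg of roughly 8 µm iron under steady current, and leave that current on for another 30–60 seconds. Aim for about 0.2 T and 42 T/m at the ventricle, since amperes do not transfer between coils. Don't pulse while injecting.
2. Change to square pulses at twice the collection current. If 12 A gives the right field, use 24 A for 40 ms and 0 A for 160 ms. Keep the whole gap, because a short one also spoils capture. Avoid ramps and sine waves.
3. Confirm with a current probe that you really reach zero, and use a low-coercivity core so that the field vanishes too. An edge lasts roughly inductance × current change / driver voltage, and about 20 ms is adequate.
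4. For a slower rate, extend the gap and leave the pulse at 30–60 ms.
5. Score synchronized beats on your arterial trace, since the coil distorts the ECG.

Try the new waveform in an animal that has just failed, without adding powder. If beats appear, the particles were there and the waveform was responsible.

Expect capture for a few seconds to about twenty. It probably fades through washout, which you should accept as the price of release. To check, compare unwashed cryosections from hearts frozen before and after pacing with a magnet in place. The evidence behind these settings is limited, and it doesn't settle whether tiny holding currents or intermediate gaps work.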